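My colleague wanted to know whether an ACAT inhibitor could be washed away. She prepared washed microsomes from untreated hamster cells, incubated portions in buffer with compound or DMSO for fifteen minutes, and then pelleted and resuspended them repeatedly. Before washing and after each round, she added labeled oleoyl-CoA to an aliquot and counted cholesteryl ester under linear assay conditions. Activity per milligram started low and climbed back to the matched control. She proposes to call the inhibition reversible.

Her conclusion is sound. ACAT washout results become misleading when the enzyme has been inhibited inside living cells. There, cholesterol continues to arrive at the endoplasmic reticulum while esterification is blocked, and the surplus fuels a burst once the drug leaves. Measuring enzyme recovery then calls for solubilization and mixed micelles with excess cholesterol.

Here, the compound first met the enzyme after the membranes had been isolated. Washed microsomes in buffer have no ongoing cholesterol delivery or synthesis, and neither portion was given oleoyl-CoA until the assay. The treated membranes therefore had no way to gain cholesterol relative to the controls. Both came from one preparation and went through the same spins, so the comparison already holds substrate equal and accounts for activity lost during handling.

She can keep her assay as it is. She should subtract the blank, express each protein-normalized rate as a percentage of the equally washed DMSO sample, and plot that against the number of washes. The return to control supports reporting that inhibition is reversible in isolated microsomes.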